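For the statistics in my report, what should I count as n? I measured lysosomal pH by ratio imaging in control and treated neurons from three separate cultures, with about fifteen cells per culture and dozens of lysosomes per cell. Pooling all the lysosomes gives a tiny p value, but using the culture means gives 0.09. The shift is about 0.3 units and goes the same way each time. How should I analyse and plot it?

Your n is three, the independent cultures. Pooling lysosomes treats related measurements as independent, so that tiny p value is misleading.

- Average lysosomes within each cell, then cells within each culture and condition.
- If each culture supplied both conditions, use a paired t test. Check whether your 0.09 was unpaired, because pairing can help considerably with a consistent shift. A mixed model is an alternative, but needs the treatment effect to vary by culture.
- Draw a SuperPlot, with faint cell means coloured by culture and large culture means joined in pairs.

Report the 0.3 unit shift, its 95% confidence interval and the exact p value. If that remains 0.09, call the result consistent but preliminary. To firm it up, fix the number of additional cultures beforehand, since extra cells add little.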